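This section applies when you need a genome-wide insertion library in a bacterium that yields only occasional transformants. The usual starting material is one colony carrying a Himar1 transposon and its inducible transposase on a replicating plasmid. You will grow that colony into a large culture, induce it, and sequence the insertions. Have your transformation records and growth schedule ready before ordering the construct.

1. Choose the most active enzyme the host can maintain, because leaky transposition may eliminate the strain before induction.
2. Try C9 first for brief expansion on a temperature-sensitive plasmid, since losses have little time to compound.
3. In Chlamydia, or if C9 transformants fail or dwindle, start with E137K (retaining Q131) under promoter and riboswitch control. This lowers background activity while still allowing insertions.
4. Passage under selection beside empty vector for at least the production period, because tolerance varies by host and obtaining colonies does not establish stability.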